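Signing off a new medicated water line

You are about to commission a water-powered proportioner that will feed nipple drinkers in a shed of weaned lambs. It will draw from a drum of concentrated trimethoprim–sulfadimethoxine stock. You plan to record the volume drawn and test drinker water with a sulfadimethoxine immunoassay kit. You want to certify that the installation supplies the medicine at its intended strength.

A pass based on that kit could certify a line that delivers less than a tenth of its trimethoprim. Near-target sulfadimethoxine and evenly mixed-looking stock do not rule this out. The shortfall is known for one liquid product in one trough system, so check for it on nipple lines too.

**What to measure.** Use assays specific to each drug. Draw water from several nipples before each daily refill and 1, 4, 8 and 12 hours afterwards, throughout a full course. Compare each concentration with its own target.

**If trimethoprim is low.** It has probably precipitated, although attachment to pipes or biofilm is also possible. Mixing the product 1:1 with organic diluent does not prevent the loss. Weaker stock or line cleaning may help, but neither is proven, so reassay afterwards.

**What to decide.** Weaned lambs get little oral trimethoprim into their blood, so ask the prescriber about sulfadimethoxine alone through a 10% pump. Certify the line for the combination only when both drugs meet their targets at the nipples.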